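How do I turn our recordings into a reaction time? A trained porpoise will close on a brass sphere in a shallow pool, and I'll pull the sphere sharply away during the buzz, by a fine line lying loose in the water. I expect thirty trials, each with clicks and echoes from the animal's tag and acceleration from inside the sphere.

Because the line lies loose, "when the target moved" has two meanings: when it was first disturbed, and when it detectably left. Choosing the earlier one in any reaction test adds apparatus time to the result.

Here the early disturbance is tensioning and rotation, obvious to the accelerometer but so faint in the echoes that the porpoise probably overlooks it. Including it can add roughly 100 ms to a reaction of similar length.

So plot the tag's echoes as range against click time, and zero each trial at the apex of the sphere's V-shaped trace. Reserve the acceleration data for pull strength. In 50 ms bins within 500 ms of zero, calculate the proportion of click-interval changes that are positive. Estimate chance from 1,000 random trial pairings, applying one trial's delay from buzz start to zero to the other's buzz. Your latency is the first bin after zero that exceeds chance.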